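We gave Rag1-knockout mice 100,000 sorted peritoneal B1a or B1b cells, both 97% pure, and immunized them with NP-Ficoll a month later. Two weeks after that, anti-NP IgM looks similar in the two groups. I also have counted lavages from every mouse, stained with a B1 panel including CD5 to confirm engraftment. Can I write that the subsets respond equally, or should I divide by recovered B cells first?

Neither comparison would establish equality. Even after a clean sort, your B1a recipients may now carry enough B1b cells to account for their titers.

Reopen the lavage files, gate B1 cells without CD5, and only then split them by CD5. Calculate each subset as live lavage count × fraction of live cells. Graph every mouse's anti-NP IgM against its B1a number, then its B1b number. A rise with B1b cells within both groups implicates that subset, unless total B1 number predicts equally well. Published findings are sparse and mixed, so verify that your recipients actually changed.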